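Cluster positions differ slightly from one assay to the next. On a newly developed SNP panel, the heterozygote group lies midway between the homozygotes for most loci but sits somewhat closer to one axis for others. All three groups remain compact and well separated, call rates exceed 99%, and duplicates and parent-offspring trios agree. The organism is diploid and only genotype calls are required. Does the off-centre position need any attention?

No, this is normal and needs no correction. The two alleles seldom give exactly equal signals, because their primers or probes differ slightly in efficiency and the dyes differ in brightness. That moves the heterozygotes towards one axis by an amount characteristic of each assay. Calling depends on the groups being distinct and reproducible, which your call rates, duplicates and trios already demonstrate.

Keep these loci and proceed with the current conditions. A few routine habits will help in production:

- Define clusters separately for each locus, and save the present plots as the reference.
- Include two no-template controls and a few previously typed DNAs on each plate, ideally covering the three genotypes, so that runs are easy to compare.
- Call samples in reasonably large batches, or use saved cluster definitions, because automatic clustering is less reliable when a genotype is rare.
- Glance over the plots after changing reagent lot, instrument or extraction method, since any of these can shift the positions.

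A locus would only deserve another look if its heterozygotes split into two groups or began merging with a homozygote, or if no-calls or trio mismatches started to accumulate.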